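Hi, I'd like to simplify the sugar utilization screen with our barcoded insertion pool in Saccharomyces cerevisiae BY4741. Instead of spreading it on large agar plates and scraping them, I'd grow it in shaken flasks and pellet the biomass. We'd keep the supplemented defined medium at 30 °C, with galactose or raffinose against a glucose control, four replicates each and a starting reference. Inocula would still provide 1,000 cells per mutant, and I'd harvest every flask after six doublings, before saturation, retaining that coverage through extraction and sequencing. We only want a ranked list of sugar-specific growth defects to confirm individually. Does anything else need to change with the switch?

A pooled fitness screen works when each mutant's growth depends on its own genotype. Separate colonies on agar help make that true, whereas a shaken flask shares everything released, so I need to consider whether the plates were providing any useful isolation.

Galactose is imported and metabolized inside the cell, leaving little for neighbors to supply. Raffinose is cleaved outside the cell membrane by invertase, and the released fructose can feed cells that make no enzyme. A suc2 mutant could therefore look nearly normal in a flask full of competent cells.

Would the plates have caught it, though? At 1,000 cells per mutant, a pool of a few thousand mutants puts millions of cells on the agar. Even across several large plates, they would sit a fraction of a millimeter apart, and sugar diffuses that far in minutes, well within one doubling. Those plates were already sharing fructose. Weak detection of invertase defects is a limit of the pooled screen in either format, and it doesn't undermine a list of candidates that makes no claim to completeness.

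Oxygen supply and nutrient depletion also differ between a surface and a liquid. Ordinary shaking and harvesting before saturation deal with the serious versions of both, and any modest reshuffling of ranks is tolerable when hits will be confirmed individually. The sugars will support different growth rates, but harvesting each flask at six doublings compares them over the same number of population generations. The supplemented medium is unchanged, so BY4741's auxotrophies introduce nothing new.

Six doublings also gives enough separation. A nongrower falls about 64-fold relative to the pool, and a mutant growing at half speed falls about eightfold. Sampling noise at 1,000 cells per mutant is around 3%, and that coverage is retained through sequencing. Four replicates, the starting reference and the glucose control should readily distinguish substantial sugar-specific defects from general sickness.

I see nothing else that needs to change. Switch to flasks and run the screen as you have described it.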